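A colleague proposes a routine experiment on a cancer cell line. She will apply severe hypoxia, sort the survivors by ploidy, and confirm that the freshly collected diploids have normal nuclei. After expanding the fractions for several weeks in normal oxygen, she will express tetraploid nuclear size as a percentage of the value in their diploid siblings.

Her early check cannot vouch for the expanded cells. In one Ewing sarcoma line, exposed diploids pass that check, yet acquire nuclei like the tetraploids' over 6–10 passages. This unexplained change spares never-hypoxic diploids. If her line shares it, her percentage will hide enlargement in both fractions. She should base the comparison on unexposed diploids of equal passage number, and measure each fraction when sorted and again when used. Should the exposed diploids enlarge while the unexposed ones hold, she should assay their DNA content and abandon them as the diploid control.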